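A handle added for the experimenter's convenience becomes part of the molecule, and can change its associations. Consider two bacterial shell proteins whose partnership is tested by capturing one and detecting the other. They appear to associate weakly when both have C-terminal tags, but strongly when tagged at opposite ends. Protein cleavage probably contributes. The handle's arrangement can thus masquerade as biology.

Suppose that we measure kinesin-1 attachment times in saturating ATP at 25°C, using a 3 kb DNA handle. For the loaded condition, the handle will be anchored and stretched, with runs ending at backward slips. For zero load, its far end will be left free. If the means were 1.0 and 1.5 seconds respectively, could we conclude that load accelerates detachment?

The reference contains a large attachment, arranged differently from that in the test. Because an attachment's influence can depend on its arrangement, including it in both conditions does not guarantee that it cancels.

Free and anchored DNA correspond to the two tag arrangements, though the mechanism differs. Free DNA diffuses slowly, probably letting a detached motor rebind so that successive runs merge. Stretched DNA recoils, exposing detachments as slips. The reference is therefore liable to be inflated, making load seem more disruptive than it is.

The conclusion would not follow. On the limited evidence available, trailing DNA alone can lengthen runs by roughly 35–50% with negligible drag, enough to cover this difference. Measure bare motors in the same buffer, and report their duration beside the free-DNA value. Do not apply the cargo factor to the tensioned data. If bare motors also average one second, these measurements show no shortening under load.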